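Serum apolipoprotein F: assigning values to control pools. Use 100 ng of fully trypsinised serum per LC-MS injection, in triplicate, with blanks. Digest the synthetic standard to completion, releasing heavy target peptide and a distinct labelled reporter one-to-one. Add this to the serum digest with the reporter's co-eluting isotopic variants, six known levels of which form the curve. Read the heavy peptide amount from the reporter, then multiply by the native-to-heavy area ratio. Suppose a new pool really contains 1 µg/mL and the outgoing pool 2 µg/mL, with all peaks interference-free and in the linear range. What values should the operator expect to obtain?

The instrument responds to ions, and different peptide sequences can give very different signals per mole, so I first ask whether an unrelated reporter could bias the result. Following the calculation, I find that its response is never equated with the target's. The reporter is measured against its own co-eluting isotopic variants, which share its ionisation and suppression. Complete digestion makes the moles of heavy target equal to the moles of reporter. Native target is then measured against its own heavy copy. Even a tenfold response difference between the two sequences would cancel.

Could something else supply or hide the signal? Incomplete release would break the link between peptide and protein, or between reporter and heavy target, but both digestions are complete. Overlapping ions and saturation are excluded by the clean, linear peaks. If there were no ApoF, I would still see the heavy peptide, reporter and calibrants, but essentially no native peak, and the blanks would reveal carryover. The reporter curve cannot create an ApoF signal by itself.

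I also check the small load. Taking 100 ng as total serum protein at roughly 70 mg/mL, each injection represents about 1.4 nL of serum. That contains roughly 1.4 pg of ApoF for the new pool and 2.9 pg for the outgoing one, on the order of tens to a hundred or so attomoles. This demands a sensitive instrument, but the stated linearity means that the measurement has that sensitivity.

After converting moles with the appropriate ApoF molecular mass and each pool's equivalent serum volume, I would expect about 1 µg/mL for the new pool and 2 µg/mL for the outgoing pool, within ordinary analytical error. No correction for the reporter's different sequence is needed.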